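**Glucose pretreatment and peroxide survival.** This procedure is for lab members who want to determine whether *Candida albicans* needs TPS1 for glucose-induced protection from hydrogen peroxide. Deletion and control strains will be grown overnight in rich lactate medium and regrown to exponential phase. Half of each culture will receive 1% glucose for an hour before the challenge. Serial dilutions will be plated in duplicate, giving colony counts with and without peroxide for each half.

The usual approach is to dilute in PBS and divide by unstressed counts. However, lactate-grown tps1Δ cells lose viability in PBS, and division cancels that loss only if stressed and unstressed cells lose equal fractions, which is not established.

1. **Test recovery first.** Hold both strains from every pretreatment and stress group for 20 minutes in diluent and in fresh medium, then plate. This exposes handling losses that replicates would share.
2. **Compare shortfalls between strains.** Division in medium can raise counts, so the wild type is your benchmark.
3. **Start with 1 M sorbitol.** It is workable together with steps 4 and 5, but full recovery is unproven, so include it in step 1.
4. **Use matched prototrophs.** Uridine auxotrophy might confound results because trehalose is made from UDP-glucose.
5. **Lower the mutant's peroxide dose.** It is more sensitive. Within each strain, compare glucose-treated and untreated cells at the same dose.
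6. **Decide.** Accept a diluent when counts stay near those in medium and the mutant does no worse than wild type throughout. Judge TPS1 only from assays in that diluent.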